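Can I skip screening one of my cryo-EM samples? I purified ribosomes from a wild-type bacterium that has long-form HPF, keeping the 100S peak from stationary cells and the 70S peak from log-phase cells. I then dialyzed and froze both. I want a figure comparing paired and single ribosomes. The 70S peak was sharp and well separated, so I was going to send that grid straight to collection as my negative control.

Screen it, because it may be full of real dimers. A sharp peak only tells you how the ribosomes sedimented during the spin. Long HPF is itself dimeric, so a ribosome carrying it can probably recruit a vacant partner after collection, even in log-phase material. Look for pairs with a consistent 30S–30S contact, and keep them as data. For your negative control, use a strain without HPF or its C-terminal dimerization domain. The evidence is limited to one species and protocol, so count the pairs on your own grids.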